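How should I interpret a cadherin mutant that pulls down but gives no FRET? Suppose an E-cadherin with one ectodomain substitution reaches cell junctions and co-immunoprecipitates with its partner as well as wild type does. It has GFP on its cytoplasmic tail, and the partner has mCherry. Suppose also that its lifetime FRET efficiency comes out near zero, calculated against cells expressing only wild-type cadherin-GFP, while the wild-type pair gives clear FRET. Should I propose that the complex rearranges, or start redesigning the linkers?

Measure the mutant cadherin-GFP without any acceptor before you do either. Your zero assumes that the two GFP fusions have the same unquenched lifetime. A mutant construct can differ in that lifetime by as much as the entire FRET effect, conceivably as a result of the substitution, even when the site is far in sequence from the tag and the protein is delivered and functions normally.

Imagine that your mutant starts at 2.85 ns and is quenched to 2.5 ns. That is about 12% FRET, but a wild-type reference of 2.5 ns would turn it into zero. Here is how to find out whether that applies to your cadherin.

1. In each session, prepare wild-type and mutant cadherin-GFP, each with and without the mCherry partner. Use the same donor plasmid within each pair.

2. Measure about ten donor-only cells for each construct, selecting junctions and keeping the settings used for the FRET samples. Keep the references separate unless they agree to well within the lifetime change you need to resolve.

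3. Calculate E = 1 − τDA/τD for each construct, where τDA is its amplitude-weighted lifetime with the partner and τD is its own amplitude-weighted lifetime alone. If you analyze whole decays, use the mutant's donor-only decay for the mutant. Compare the efficiencies, since the raw lifetimes still contain any baseline difference.

4. If the baselines differ, take an emission spectrum of the mutant fusion. Correct any intensity-based FRET for a spectral shift, and reconsider the Förster radius before turning efficiencies into distances.

If FRET reappears, the conflict with the pull-down came from the reference. If it stays near zero, then tag separation, orientation, acceptor abundance and indirect association become worth investigating, since co-precipitation does not require the fluorophores to be close. Leave the linkers alone for now and put those four samples on the microscope.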